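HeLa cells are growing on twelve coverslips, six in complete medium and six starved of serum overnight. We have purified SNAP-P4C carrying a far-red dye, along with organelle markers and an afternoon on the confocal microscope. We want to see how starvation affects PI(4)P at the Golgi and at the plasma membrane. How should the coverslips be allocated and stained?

A pool appears when it survives processing and the reagent can bind it. Visibility therefore depends on preparation and reagent together, so the antibody rule of digitonin for Golgi and saponin for plasma membrane need not transfer. SNAP-P4C in fact shows both, plus endosomes, in one preparation.

Treat all twelve alike. Fix for 20 minutes in prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde, and quench. Stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA, then wash cold and post-fix. Splitting detergents would only forfeit within-cell comparisons.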